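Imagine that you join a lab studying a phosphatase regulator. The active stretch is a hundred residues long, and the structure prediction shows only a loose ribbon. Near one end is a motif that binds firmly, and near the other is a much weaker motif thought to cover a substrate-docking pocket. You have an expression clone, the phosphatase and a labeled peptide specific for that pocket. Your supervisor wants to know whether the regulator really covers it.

Your most consequential choice comes when you break the cells. Urea looks harmless, since you see no fold to destroy. But a loose ribbon on a screen can hide local structure that aims both motifs at their sites, and taking the urea away may not rebuild it. The firm motif binds regardless, so an ordinary binding test reassures you.

Work natively, then. Use lysozyme on ice, and exclude urea, guanidine and heat all the way to the freezer. For a nickel column, begin with 50 mM phosphate, pH 8, and 300 mM NaCl, adding imidazole at 10 mM to lyse, 20 mM to wash and 250 mM to elute. Take a weak-motif deletion and a disabled-anchor mutant through the same procedure.

Now ask two questions. How tightly does the fragment bind overall? Answer that without washing, which unfairly penalizes complexes that dissociate quickly. And does it fill the pocket? Answer that by competition fluorescence polarization. Find the probe's Kd for every phosphatase batch. For a value near 10 µM, 4 µM phosphatase with 1 µM probe will serve.

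Add increasing fragment. Call the totals P for phosphatase, L for probe and C for fragment, and let B be the bound probe, obtained from your calibrated signal. Free phosphatase is R = Kd × B/(L − B). Subtraction gives bound fragment, X = P − B − R. You then fit Kc = R × (C − X)/X.

When the motifs work together, Kc lies near the overall dissociation constant, and removing the weak motif costs affinity. A much larger Kc suggests an anchored fragment that leaves the pocket open. Simply having less active protein would weaken both measurements alike.

If you must denature, verify the intact mass and compare competition with a small native batch. The evidence here is slender and the structure is inferred, so check your own protein. A truly flexible linker should come through unharmed.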